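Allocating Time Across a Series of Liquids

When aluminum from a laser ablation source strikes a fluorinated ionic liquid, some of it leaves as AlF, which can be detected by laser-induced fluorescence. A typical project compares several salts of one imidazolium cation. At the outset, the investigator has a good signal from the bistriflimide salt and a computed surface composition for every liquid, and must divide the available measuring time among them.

Assign time from each anion's measured yield relative to the reference, r. Computed fluorine exposure is a poor substitute, because even anions with similarly accessible CF₃ groups can differ more than tenfold in yield. Suitable initial values are 0.07–0.10 for triflate and, despite its sparse surface fluorine, 0.9–1.3 for tetrafluoroborate. Their basis is narrow, so verify them locally at equal fluence. Any untested anion requires a pilot able to detect less than a tenth of the exposure prediction. For equal signal-to-noise, scale the reference time by 1/r under signal shot noise, or 1/r² under dominant background.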